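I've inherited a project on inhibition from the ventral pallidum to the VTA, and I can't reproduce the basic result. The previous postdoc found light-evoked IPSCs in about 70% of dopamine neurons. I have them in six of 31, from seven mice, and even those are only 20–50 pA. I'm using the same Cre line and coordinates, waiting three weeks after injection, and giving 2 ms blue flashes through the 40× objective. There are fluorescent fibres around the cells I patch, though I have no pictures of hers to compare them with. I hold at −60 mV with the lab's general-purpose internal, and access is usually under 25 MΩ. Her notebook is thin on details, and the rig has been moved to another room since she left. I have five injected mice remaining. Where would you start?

I'd start with the internal. A typical potassium gluconate solution puts chloride reversal around −65 to −85 mV, leaving little driving force at −60 mV, especially with an uncorrected junction potential. She may have used high chloride.

1. Before using another mouse, calculate your reversal potential and measure light under the objective, since the move may have disturbed alignment. Aim for roughly 5–10 mW/mm² with the field stop open. Ask her for the recipe and raw files, where IPSC polarity and holding potential may settle it.

2. In one mouse, use an internal with about 130 mM KCl or CsCl at −70 mV, with glutamate receptors blocked. Try 5 ms flashes, 20–30 seconds apart, and confirm responses with gabazine. Good electrically evoked IPSCs with poor optical ones point to the opsin, light or targeting.

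3. Let the other four reach five or six weeks, as three can be marginal for terminals even when fibres are visible. Meanwhile, check injection placement in any saved tissue and compare virus serotype, titre and lot with hers.

4. If responses become large but remain rare, compare VTA subregion and how you each identified dopamine neurons.

If you find a responder with the old internal, step to −40 mV. A much larger outward current would support the driving force explanation within a minute.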